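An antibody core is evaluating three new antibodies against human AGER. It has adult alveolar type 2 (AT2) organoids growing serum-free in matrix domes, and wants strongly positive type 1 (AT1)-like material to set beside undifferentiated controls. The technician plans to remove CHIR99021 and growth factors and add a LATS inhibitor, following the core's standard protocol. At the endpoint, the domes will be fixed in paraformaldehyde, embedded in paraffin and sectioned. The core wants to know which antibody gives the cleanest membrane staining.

**Question 1. When does this differentiation recipe cause trouble, and does that apply here?**

It causes trouble when adult organoids must be turned into living single cells. Withdrawal combined with LATS inhibition can make them small, dense and vacuolated, so that digestion damages the cells needed for sorting or metabolic assays. In this case the organoids are fixed whole and cut with a microtome. Nothing has to survive dissociation, and the technician should proceed as planned. The recipe induces AT1 markers strongly and removes SFTPC staining, which suits a positive control.

**Question 2. What are the steps?**

1. Expand the organoids for about ten days, and reserve matched domes as undifferentiated controls.
2. Change the remaining domes to medium lacking Wnt activators and growth factors, with the LATS inhibitor at the core's established dose. If that inhibitor is TRULI, 10 µM is a common starting point.
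3. Feed every two to three days for the protocol's usual period, typically around a week.
4. Fix both sets identically, embed them and cut sections.
5. Stain neighbouring sections with a dilution series of each candidate, a validated AGER antibody and an SFTPC antibody. Include a section without primary antibody.
6. Image treated and control sections with the same settings.

**Question 3. How should the slides be judged?**

The technician should first confirm that treated organoids stain with the validated AGER antibody and have lost SFTPC, while controls show the reverse pattern. The best candidate reproduces the reference membrane staining with little background in the controls. Compact shape or some vacuoles would not be a reason to abandon the medium, although plainly dead areas should be excluded because they can bind antibodies nonspecifically. Keeping the expansion supplements during treatment would leave a mixture of AT2 and AT1-like cells, with no benefit for a test that simply needs abundant antigen in fixed material.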